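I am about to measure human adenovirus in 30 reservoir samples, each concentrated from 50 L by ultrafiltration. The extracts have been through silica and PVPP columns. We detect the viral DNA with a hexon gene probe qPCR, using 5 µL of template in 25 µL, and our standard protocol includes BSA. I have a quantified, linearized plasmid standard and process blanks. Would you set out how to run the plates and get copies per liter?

Your standard protocol is the right starting point. Water concentrates call for a different mix when the target is RNA. In one-step RT-qPCR, humic substances that survive both columns can cause delays that BSA barely relieves, and adding T4 gene 32 protein at 25 ng/µL can help considerably, probably at the reverse transcription step. You are amplifying adenovirus DNA, so there is no such step and no particular reason to add that protein. The evidence on these additives is limited and differs between labs, so let the routine control in step 3 confirm that your mix is adequate.

1. Prepare one master mix with non-acetylated BSA at 400 ng/µL final, which is 0.5 µL of 20 mg/mL stock per reaction. Use it in every well.
2. Run a tenfold plasmid series, the samples, the process blanks, and no-template controls in triplicate.
3. Add equal amounts of plasmid to an aliquot of each extract and to clean water, using enough to swamp any native adenovirus. Subtract the water Ct from the extract Ct. DNA polymerases can also be inhibited, so dilute or repurify any extract delayed by more than about two cycles, and retest it.
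4. Fit the standards' Ct against log10 copies. Efficiency is 10^(−1/slope) − 1 and should be about 90–110%. Confirm that the blanks are negative.
5. Convert each unspiked sample with copies per reaction = 10^((Ct − intercept)/slope).
6. Multiply by the total extract volume in microliters divided by 5, and by any dilution factor. Divide by the liters of reservoir water that the extract represents, remembering that this is less than 50 if you extracted only part of the concentrate.

Report the concentrations with your detection limit, and state whether they are corrected for recovery. Call a negative inconclusive only if its controls remain unsatisfactory.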